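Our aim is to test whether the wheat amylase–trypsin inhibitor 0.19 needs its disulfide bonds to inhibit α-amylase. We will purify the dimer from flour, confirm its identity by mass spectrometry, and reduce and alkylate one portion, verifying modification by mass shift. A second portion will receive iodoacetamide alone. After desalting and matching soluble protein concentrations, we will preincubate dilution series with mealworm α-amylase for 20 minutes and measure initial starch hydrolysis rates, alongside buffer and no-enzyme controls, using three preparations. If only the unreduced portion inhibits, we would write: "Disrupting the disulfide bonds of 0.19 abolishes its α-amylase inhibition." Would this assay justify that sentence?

The comparison depends on whether anything besides the loss of disulfides could make the treated portion look inactive, so the reagents are the place to start.

Your reductant could also attack the amylase's own disulfides or react in a reducing-sugar assay. However, alkylation consumes thiols and desalting removes the small molecules that remain. Damage to the enzyme would also lower hydrolysis, which resembles inhibition rather than its loss, while a constant chemical background would not change an initial slope.

Iodoacetamide can modify methionine, histidine, lysine and the amino terminus as well as cysteine. If that alone inactivated 0.19, your iodoacetamide-only portion would fail too. Unfolding could expose additional sites, but substantial extra alkylation would appear in the mass shift you are already measuring. The intended carbamidomethyl groups also add bulk, so you cannot separate the absence of the bonds from the presence of the caps. That would matter for a claim about uncapped, reduced protein, but capping is a normal means of keeping disulfides disrupted, and your sentence describes that intervention.

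Desalting could lose the reduced protein if it becomes sticky or precipitates, but you match soluble concentrations afterwards. What remains might be unfolded, monomeric or in soluble aggregates. Those would be ways in which disrupting the bonds destroys activity, and you do not claim that any bond contacts the enzyme directly.

That leaves the assay itself. Flour can contribute amylase activity that might mask inhibition, which your no-enzyme controls address. Starch competes for the enzyme, and the preincubation gives it time to lose activity, but both portions face the same conditions, with buffer controls as the reference. Inhibition by the unreduced portion would show that those conditions allow it to be detected, and the dilution series would distinguish a modest weakening from no detectable inhibition over the range tested.

None of these undermines the comparison. Go ahead as planned: if all three preparations give that result, your sentence is justified for mealworm α-amylase at the concentrations tested.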